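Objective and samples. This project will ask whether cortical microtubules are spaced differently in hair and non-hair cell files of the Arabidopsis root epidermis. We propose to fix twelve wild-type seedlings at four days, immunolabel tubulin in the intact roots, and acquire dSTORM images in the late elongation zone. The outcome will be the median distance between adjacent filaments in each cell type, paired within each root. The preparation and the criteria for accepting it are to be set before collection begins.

We will label with 1.0 µg/mL primary and, by default, about 0.04 µg/mL fluorescent secondary. In whole-mount Arabidopsis roots, an excess of secondary elevates background and reduces localization precision, which would blur close neighbors together. The 1-10 µg/mL customary for animal cells can yield no clear microtubules at all. The basis for that failure is bench experience, with no matched comparison behind it.

1. Fixed, permeabilized roots will receive 1 mg/mL NaBH4 for 20 minutes to reduce autofluorescence. They will stay whole, since freeze shattering improves estimated resolution but disrupts microtubules.
2. We will block for 3 hours in 3% BSA with 50 mM glycine, apply the primary overnight at 4°C, and wash.
3. Alexa Fluor 647 F(ab')2 secondary will be applied for 3 hours at 37°C. Findings on concentration differ between laboratories, and the optimum depends on the conjugate, so the first run will use spare matched roots at 0.04 µg/mL, 0.1 µg/mL and our usual 2 µg/mL.
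4. Roots will be washed five times, postfixed, and mounted in oxygen-scavenging buffer with 1% β-mercaptoethanol.
5. We will illuminate just below the critical angle. This gives less background than epi-illumination, but it is no substitute for dilution.
6. With identical acquisition and fitting settings, we will record background, median localization precision and filament continuity for each concentration. Conditions with broken filaments will be rejected, because experience is that overly dilute labeling leaves them incomplete.
7. In the main series, we will measure peak-to-peak distances on profiles drawn across the filaments and compare cell-type medians within roots. We anticipate an estimated resolution near 40 nm and will not interpret smaller separations.

We expect 0.04 µg/mL to give the best precision with continuous filaments. It will be used for all twelve roots unless another first-run concentration does better on that criterion, in which case all twelve will receive that one.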